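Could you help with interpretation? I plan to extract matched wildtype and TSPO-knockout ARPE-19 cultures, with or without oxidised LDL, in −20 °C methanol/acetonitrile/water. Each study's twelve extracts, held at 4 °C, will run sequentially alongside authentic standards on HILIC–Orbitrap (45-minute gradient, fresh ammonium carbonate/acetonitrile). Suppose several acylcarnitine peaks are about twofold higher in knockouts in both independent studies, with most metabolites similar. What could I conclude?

An acylcarnitine pool can change within minutes, so the first consideration is what the cells experience before extraction. Removing medium and rinsing interrupts their fuel supply, and a long wait could shift these pools. Cold organic solvent, however, rapidly stops metabolism and precipitates enzymes. With prompt, matched handling, a twofold artefact would require a large difference between genotypes during a brief rinse, repeated in both studies while sparing most other metabolites. That is unlikely.

Once extracted, the molecules wait at 4 °C for up to roughly nine hours, or somewhat longer with standards and equilibration. Acylcarnitines are esters and can hydrolyse in alkali, but they spend this wait in cold, largely organic solvent. They meet ammonium carbonate only during their own chromatographic run, for the same time in every sample. Loss of half the pool in the vial is implausible under these conditions.

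Meanwhile, retention and source sensitivity may drift, which matters if all wildtypes run before all knockouts. Drift over such a short batch with fresh eluent would typically be roughly 10–20% or less. To explain the result, it would need to reach twofold between groups, select acylcarnitines over most other compounds, and recur in the same direction. The similarity of the other metabolites also argues against a general difference in cell input. Interleaving the groups is sensible, but drift is a poor explanation for this pattern.

The supported conclusion is that these TSPO-knockout cultures reproducibly contain about twice as much of the affected acylcarnitines, with identities secure where mass and retention match the standards. This indicates altered acylcarnitine metabolism and is consistent with fatty acid supply exceeding mitochondrial oxidation. Pool sizes alone cannot distinguish slower oxidation from increased formation, which would require labelled fatty acid tracing. Restoring TSPO would confirm attribution to the gene, and any oxidised LDL effect requires its own comparison within each genotype.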